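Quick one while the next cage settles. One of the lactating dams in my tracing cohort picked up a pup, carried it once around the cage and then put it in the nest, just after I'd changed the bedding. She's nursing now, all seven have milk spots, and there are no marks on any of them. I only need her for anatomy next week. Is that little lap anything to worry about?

No, that's normal. A bedding change disturbs the nest and its scent, and dams often carry a pup around briefly before deciding where it belongs. Nursing, seven milk spots and no marks all say she's doing fine, and it won't affect your anatomy.

Leave her undisturbed and glance in at your usual check tomorrow. I'd only call the animal care staff if she keeps carrying them for hours, or you find pups scattered, cold, injured or without milk.

If she needs another change before next week, move the old nest across intact with a handful of used bedding, which usually helps her settle faster.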